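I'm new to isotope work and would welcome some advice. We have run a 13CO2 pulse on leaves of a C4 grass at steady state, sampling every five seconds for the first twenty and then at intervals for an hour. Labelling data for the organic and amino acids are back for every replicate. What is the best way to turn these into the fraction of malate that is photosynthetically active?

Work from your earliest samples, using aspartate, which is almost all photosynthetic, as a reference. Across individual replicates from 0 to 20 seconds, regress malate's unlabelled percentage on aspartate's. Your active percentage is 100 minus the y-intercept, assuming the two active pools turn over at similar rates.

The level where malate labelling eventually settles gives only a maximum, since it can include unrelated malate that labels over minutes. Calculate it anyway for comparison. Groups have had differing results, and only your own leaves will show whether the excess is large or slight.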